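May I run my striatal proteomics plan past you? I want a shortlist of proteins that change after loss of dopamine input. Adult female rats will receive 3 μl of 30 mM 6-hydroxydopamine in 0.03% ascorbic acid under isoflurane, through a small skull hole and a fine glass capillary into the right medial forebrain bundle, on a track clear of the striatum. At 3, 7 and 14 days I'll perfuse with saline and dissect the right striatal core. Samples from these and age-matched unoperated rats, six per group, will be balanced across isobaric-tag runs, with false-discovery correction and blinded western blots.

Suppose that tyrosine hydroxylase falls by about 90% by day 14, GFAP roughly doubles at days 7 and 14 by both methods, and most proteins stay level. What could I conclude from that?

6-Hydroxydopamine enters catecholamine axons in the bundle and destroys them, so their terminals degenerate in the striatum, well away from your injection. Tyrosine hydroxylase there sits almost entirely in those terminals, and astrocytes respond to their breakdown by making more GFAP. The terminals are a small part of the tissue, so most proteins should stay level.

Your controls have had no surgery, so could anaesthesia and drilling explain the GFAP? They would have to double it in deep, untouched tissue and keep it there for two weeks. Brief isoflurane exposure is unlikely to do that, and gliosis from a small hole and fine capillary is concentrated in the underlying cortex and along the track. Your track misses the striatum, and you sample its core, where terminals are degenerating on a large scale. I wouldn't expect the surgery to account for a change of that size.

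I'd conclude that you have a severe dopaminergic denervation, with a sustained astrocytic response at days 7 and 14, against a largely stable measured proteome. Agreement with the blinded westerns makes a tagging artefact unlikely. The tyrosine hydroxylase fall confirms the lesion, and GFAP belongs on your shortlist as a response to it, with the other proteins that pass false-discovery correction. I'd go ahead, and rank those by effect size and consistency across the time course.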